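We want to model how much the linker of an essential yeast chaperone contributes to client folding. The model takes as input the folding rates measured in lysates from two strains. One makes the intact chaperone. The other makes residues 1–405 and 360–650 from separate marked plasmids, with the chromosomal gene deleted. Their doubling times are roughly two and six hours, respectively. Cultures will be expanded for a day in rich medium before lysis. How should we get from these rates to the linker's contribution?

Residues 360–405 are encoded on both plasmids, which gives recombination a route back to the intact gene. Viability cannot exclude such revertants, because they have a working chaperone.

Let R count revertants and S count split cells, with doubling times Tr and Ts. Then R = R0 × 2^(t/Tr) and S = S0 × 2^(t/Ts). Dividing gives R/S = (R0/S0) × 2^[t(1/Tr − 1/Ts)]. If revertants grow like your intact strain, one day multiplies the ratio by 2^8, or about 250.

If activities add, a revertant fraction f gives a measured rate of (1 − f) × split rate + f × intact rate. The apparent defect, which feeds your linker estimate, shrinks by the factor 1 − f.

Because R0 is unknown, you must keep f small experimentally. Select for both markers on every plate and in every culture, including the final expansion, which should stop revertants that lose a plasmid. Grow a doubly marked control identically and harvest in logarithmic phase. Evidence for this route is limited, and revertants could keep both markers, so blot for both fragments and fit only lysates without detectable full-length protein.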